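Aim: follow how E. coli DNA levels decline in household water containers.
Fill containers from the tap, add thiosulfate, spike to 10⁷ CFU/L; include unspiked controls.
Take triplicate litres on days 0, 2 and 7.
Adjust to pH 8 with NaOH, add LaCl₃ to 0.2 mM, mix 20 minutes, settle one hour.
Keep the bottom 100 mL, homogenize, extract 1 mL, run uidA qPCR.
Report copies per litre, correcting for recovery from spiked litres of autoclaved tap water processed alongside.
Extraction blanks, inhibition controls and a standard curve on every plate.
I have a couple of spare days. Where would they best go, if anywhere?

Thiosulfate quenches the chlorine and should do little to DNA at the usual dose, so your curve will describe dechlorinated water. Lanthanum binds phosphate groups, which helps capture cells and DNA but can also hold DNA back during extraction or inhibit the PCR. Your inhibition controls cover the latter, and a recovery spike covers extraction losses, provided it behaves like the samples. Sensitivity looks comfortable initially, since extracting a hundredth of the concentrate gives about 100,000 cells before losses.

The NaOH sets the pH, but the floc also depends on what the water supplies. At pH 8, lanthanum precipitates largely with carbonate and any phosphate present, so alkalinity and composition affect how much solid forms and how well it settles in an hour.

That makes me question the autoclaving. Besides sterilizing, it drives off carbon dioxide and can precipitate calcium carbonate, taking alkalinity and some phosphate out of solution. Returning the pH to 8 does not restore them. Your recovery litres could therefore flocculate differently from the container water, and you would divide every result by the wrong number. A constant error would shift copies per litre while sparing the slope, but the stored water can also change over the week through gas exchange and microbial growth. Changing recovery could then pass for DNA decline, with blanks and standard curves looking perfect. The effect may be small in your supply, but nothing in the plan would tell you.

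I would spend the spare days comparing recovery from autoclaved water, fresh dechlorinated tap water and dechlorinated water held in your containers, ideally for a week if you can fill one now. Spike triplicate litres identically just before flocculation, and subtract the unspiked background. If recoveries agree within the precision you need, keep your protocol. If they differ, drop the autoclaved water and correct each time point using freshly spiked litres from unspiked containers of the same age.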